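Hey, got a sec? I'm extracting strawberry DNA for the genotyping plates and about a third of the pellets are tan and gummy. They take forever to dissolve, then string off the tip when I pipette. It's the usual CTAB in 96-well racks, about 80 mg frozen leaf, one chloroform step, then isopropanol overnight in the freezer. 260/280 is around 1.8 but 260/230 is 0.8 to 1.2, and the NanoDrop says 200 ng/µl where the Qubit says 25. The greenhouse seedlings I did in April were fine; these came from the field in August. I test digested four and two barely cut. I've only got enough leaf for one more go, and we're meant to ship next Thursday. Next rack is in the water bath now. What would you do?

That sounds like polysaccharide plus oxidised phenolics, typical of August field leaves. For the rack in the bath, add salt and skip the overnight freeze, which brings the gum down with the DNA.

1. Finish the incubation. If the buffer lacks them, add PVP to about 2% and mercaptoethanol to 1% in the hood now, though they won't reverse existing browning.
2. Do two chloroform extractions, leaving the interface well alone.
3. Add half a volume of 5 M NaCl to the aqueous phase to keep polysaccharides dissolved, then 0.6 to 0.7 of the combined volume of room temperature isopropanol. Check that it will fit first.
4. Mix, leave for 10 minutes and spin at room temperature, about 20 to 30 minutes in a plate rotor.
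5. Wash twice with 70% ethanol, dry briefly and dissolve in 50 µl low-EDTA TE with RNase A, giving it 30 minutes at 37°C. RNA probably explains much of the NanoDrop gap, so trust the Qubit.

Try rescuing the gummy preps before using more leaf. Dilute eight to 200 µl in TE, warm to 55°C, spin out anything undissolved and take the supernatant through steps 3 to 5. If they still string, try magnetic beads or a plant cleanup column.

Digest those tomorrow alongside a few from today's rack and an April sample. Complete cutting and easy pipetting matter most, though a 260/230 above about 1.7 is reassuring. If they cut, clean up the rest the same way.

Keep any remaining leaf for the failures. Use just 30 to 40 mg, which may buy you two attempts, and grind it frozen. Before CTAB, wash the powder with 1 ml cold sorbitol buffer (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol), spin and discard the liquid. Repeat until it is no longer slimy.

Ask the provider for their minimum today, since 10 to 20 ng/µl of clean DNA is often enough for sequencing-based genotyping, and aim to start any repeats by Monday.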